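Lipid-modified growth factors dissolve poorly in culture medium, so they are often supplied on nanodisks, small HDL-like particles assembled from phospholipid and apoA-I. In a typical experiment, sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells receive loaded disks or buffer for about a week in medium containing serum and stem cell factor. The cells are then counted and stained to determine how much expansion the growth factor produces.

Crediting the whole gain over buffer to the factor can overstate its activity. Empty disks can themselves raise both total and absolute LSK counts, without detectable β-catenin stabilization. HDL's reputation for suppressing progenitors comes largely from mutant or fat-fed mice and LDL-stimulated cultures, where it may simply reverse cholesterol-driven growth. That does not predict its effect alone on normal cells.

Run empty disks alongside buffer and loaded disks, matching lipid composition, lipid and apoA-I dose, residual detergent, and feeding schedule. Titrate them over the full culture period. At harvest, record viable cells and calculate:

LSK number = viable count × LSK fraction of viable cells.

For both counts, form two ratios within each independent experiment:

Carrier effect = empty ÷ buffer.

Added cargo effect = loaded ÷ empty.

Use paired comparisons across experiments, and credit the factor only with the second ratio.

Evidence for the carrier effect is limited and its mechanism is unknown, so measure it in your own medium. Because LSK is a surface phenotype, claims of functional stem cell expansion require transplantation.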